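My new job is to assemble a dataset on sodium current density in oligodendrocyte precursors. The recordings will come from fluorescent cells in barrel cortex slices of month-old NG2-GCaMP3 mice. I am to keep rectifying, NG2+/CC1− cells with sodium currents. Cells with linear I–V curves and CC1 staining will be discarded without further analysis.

A hasty write-up would go wrong if it called the discarded cells myelinating. In at least one such line, linear, CC1+/NG2− cells picked by their glow lack myelin basic protein and are probably still differentiating. That matters whenever someone assigns them a stage.

But I am only removing them, and they fall outside a precursor dataset whether or not they have sheaths. A myelin stain would change none of my inclusions. I'll apply the filter as written and calculate current density from the precursors.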